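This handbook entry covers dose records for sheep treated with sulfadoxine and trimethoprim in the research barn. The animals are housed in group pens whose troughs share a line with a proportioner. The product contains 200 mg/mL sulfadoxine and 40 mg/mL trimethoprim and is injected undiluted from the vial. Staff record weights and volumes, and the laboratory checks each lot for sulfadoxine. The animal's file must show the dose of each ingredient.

1. Confirm the route on the treatment sheet. Separate trough assays are needed when concentrated stock is pumped into drinking water, where one ingredient can be selectively lost. Injection from the vial bypasses that system, so the labelled ratio holds.
2. Multiply the injected volume by 200 mg/mL and divide by body weight, because the whole volume enters the sheep. Giving 3 mL to a 40 kg animal supplies 15 mg/kg sulfadoxine.
3. Divide by five for trimethoprim, here 3 mg/kg. No extra assay is needed, because both drugs arrive together.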